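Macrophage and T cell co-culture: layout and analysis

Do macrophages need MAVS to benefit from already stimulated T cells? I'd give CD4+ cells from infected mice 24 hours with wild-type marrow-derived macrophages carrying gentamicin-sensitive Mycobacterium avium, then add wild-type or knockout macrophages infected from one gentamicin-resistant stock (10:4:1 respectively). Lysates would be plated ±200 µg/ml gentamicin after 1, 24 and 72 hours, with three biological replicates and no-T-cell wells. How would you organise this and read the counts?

Let's imagine we got the wrong answer despite clean controls. Could the resistance marker have altered survival? It would need to affect the two macrophage genotypes differently, and specifically when T cells are present. That is unlikely, and both receive the same stock, so an ordinary fitness cost cancels.

What our controls cannot see is help from the fourfold excess of wild-type macrophages. They could supply type I interferon to the knockouts or take up bacteria released from them. Transfer should be modest while monolayers remain healthy. Shared interferon is more plausible, but it would narrow a difference, so it mainly limits what a negative result means.

We can therefore run both genotypes with and without T cells, keeping the first macrophages in every well and harvesting separate wells at each time. Gentamicin plates report the added macrophages, while plain plates count both populations. We normalise resistant counts to their one-hour values, then calculate the log reduction due to T cells within each genotype. A smaller reduction in knockouts, probably clearest at 72 hours, means macrophages need their own MAVS for full benefit. Equal, substantial reductions mean it is dispensable in them when wild-type neighbours are present.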